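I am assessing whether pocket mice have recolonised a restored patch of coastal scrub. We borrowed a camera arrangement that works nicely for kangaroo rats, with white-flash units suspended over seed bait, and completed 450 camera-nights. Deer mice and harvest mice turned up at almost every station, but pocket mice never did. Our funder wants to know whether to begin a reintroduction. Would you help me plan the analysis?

Hold the reintroduction decision until you know whether those cameras would have found pocket mice. Neither visiting deer mice nor success with kangaroo rats establishes that. Similar stations can be busy with other mammals while picking up resident Julia Creek dunnarts only about a tenth as often as box traps do. That pattern is not consistent across labs or species, so test it for yours.

Visit occupied scrub in the same season and alternate your cameras with box traps, taking away camera bait during trapping. For each method, estimate p as independent pocket mouse detections per working trap-night, separating camera events by ten minutes. Note whether other rodents monopolise the traps.

Your survey's chance of success was P = 1 − (1 − p)^450. Repeat this using the count's Poisson limits and any ambiguous images. You need p near 0.007 to reach 95%, and a few recent colonists will be harder to detect than an established population.

Give the funder P. If it is low, recolonisation remains unresolved, and you should use the better method across several sites and sessions.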